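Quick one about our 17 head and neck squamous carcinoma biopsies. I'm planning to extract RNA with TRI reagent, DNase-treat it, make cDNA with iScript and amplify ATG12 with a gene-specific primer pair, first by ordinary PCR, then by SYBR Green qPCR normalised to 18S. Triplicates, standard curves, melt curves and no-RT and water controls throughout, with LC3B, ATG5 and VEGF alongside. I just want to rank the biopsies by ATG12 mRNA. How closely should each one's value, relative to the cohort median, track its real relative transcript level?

Let's write down what we're calculating: ATG12 over 18S in one biopsy, divided by the cohort's median ratio. Anything shared, such as the primers' efficiency or a constant reverse transcription yield, cancels. We only need to worry about what varies between biopsies.

Could a tumour mutation spoil a primer site? It would have to hit roughly forty particular bases, usually near a primer's 3′ end, in a gene that isn't a recognised mutation hotspot. Even then, the other allele and stromal cells would usually supply signal. That is very unlikely to disturb a ranking of 17. A deletion that lowers the transcript is something we want to measure anyway.

Does 18S really cancel? iScript includes random primers, so it copies 18S despite the missing poly(A) tail, and the standard curves will show whether we've diluted this abundant target into range. Ribosomal content and RNA degradation do vary between biopsies, however. With promptly preserved tissue and short amplicons, we'd expect modest shifts, enough to swap neighbours but seldom to reverse a severalfold difference. If LC3B, ATG5 and VEGF all fell together with ATG12, we'd check that sample's RNA.

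So the qPCR values should track real relative ATG12 levels well, to within roughly 1.5- to 2-fold as a working estimate. We can go ahead, ranking the biopsies by qPCR, using the ordinary PCR to check the product, and treating close values as ties. The ranking describes each whole biopsy, including its stroma.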